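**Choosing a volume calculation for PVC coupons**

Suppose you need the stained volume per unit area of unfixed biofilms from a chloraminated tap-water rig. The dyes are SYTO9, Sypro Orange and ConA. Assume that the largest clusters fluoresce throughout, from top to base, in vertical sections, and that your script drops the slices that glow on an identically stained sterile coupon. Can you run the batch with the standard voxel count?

**Assessment:** Yes. Voxel counts need a closer look when large clusters have bright rims around dark centres. That appearance is known on PVC in one chloraminated supply, mainly at high biomass, and its cause is unsettled. It calls for a restaining check before biovolume is interpreted. Questions about increasing cell numbers also need more than images, and are answered with counts and ATP.

Here, even the largest clusters are bright all the way down, so there are no dark interiors to account for. The signal from the plastic is already excluded, and the quantity you want is stained volume. Filling outlines or using stronger dye would solve no problem.

**Action:** Apply your usual threshold consistently to the retained slices. Count the positive voxels, counting each only once if you combine channels. Multiply by pixel width, pixel height and slice spacing, then divide by the imaged area. Run the batch this way and report stained volume in cubic micrometres per square micrometre.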